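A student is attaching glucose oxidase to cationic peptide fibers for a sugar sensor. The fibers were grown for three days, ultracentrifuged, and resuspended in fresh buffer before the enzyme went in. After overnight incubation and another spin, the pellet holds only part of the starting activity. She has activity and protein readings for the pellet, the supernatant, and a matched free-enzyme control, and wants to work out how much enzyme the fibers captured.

A hasty answer would count all activity missing from the pellet as enzyme inhibited by peptide. That can happen when fibers grow around an enzyme, exposing it to abundant free monomer. Her fibers were finished and separated from their supernatant first, so the ordinary balance is the right starting point.

Let the control contain enzyme mass E with specific activity s, giving total activity C = sE. If a fraction f binds, the unbound enzyme contributes supernatant activity S = (1 − f)C. Rearranging gives the captured fraction, f = 1 − S/C, which she can check against supernatant protein.

Bound enzyme works at some fraction q of its free rate, so pellet activity is P = qfC. Recovery is therefore P/C, and q = P/(C − S). For scaffold mass m, active loading is P/(sm).

If P + S is close to C, the shortfall is simply incomplete capture, and she should try less enzyme per milligram of fiber. A substantial gap would suggest obstructed active sites or precipitation. Her order of preparation can stay as it is.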